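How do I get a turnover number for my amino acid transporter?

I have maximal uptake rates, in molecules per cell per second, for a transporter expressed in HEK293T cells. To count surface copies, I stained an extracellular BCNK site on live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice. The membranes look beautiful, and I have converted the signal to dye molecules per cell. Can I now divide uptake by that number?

That could inflate turnover about fivefold. Live-cell labeling slows sharply after a minute or two, leaving roughly a fifth labeled despite solution predictions. More time, heat or dye gives diminishing returns, and extra dye can injure cells.

Add a cytoplasmic eGFP reference. Measure the brightness B of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at your imaging settings. Within one membrane mask, calculate N = mean counts / (pixel dwell time × B). Multiply your apparent turnover by the labeled fraction, N(dye) / [N(eGFP) / 0.8]. Labs report mixed yields, so check yours this way.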